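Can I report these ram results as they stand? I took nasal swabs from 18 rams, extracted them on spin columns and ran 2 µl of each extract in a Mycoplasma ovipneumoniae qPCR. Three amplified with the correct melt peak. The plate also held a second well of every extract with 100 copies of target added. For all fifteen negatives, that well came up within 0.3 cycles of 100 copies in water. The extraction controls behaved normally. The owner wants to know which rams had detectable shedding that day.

Yes, report three detected and fifteen not detected.

A low count from sheep nasal swabs deserves a second look when the extracts might be suppressing the reaction. These swabs collect mucus, debris and host cells, and columns do not reliably remove the resulting inhibition. It can erase signals so thoroughly that a 1:10 dilution finds several times more positives than neat DNA.

Your added target settles that question. A small amount amplified on time in every negative extract, using the same assay and template volume, so inhibition is not what kept those wells flat. Dilution pays only when it relieves more than about 3.3 cycles of delay, and you have essentially no delay to relieve. It would just remove nine tenths of the target and risk losing weak positives. Keep using neat DNA for these samples.

Word the report in terms of detectable nasal shedding on the sampling date. If the owner later asks which rams are carriers, take nasopharyngeal swabs, since an animal can carry the organism with a negative nasal result.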